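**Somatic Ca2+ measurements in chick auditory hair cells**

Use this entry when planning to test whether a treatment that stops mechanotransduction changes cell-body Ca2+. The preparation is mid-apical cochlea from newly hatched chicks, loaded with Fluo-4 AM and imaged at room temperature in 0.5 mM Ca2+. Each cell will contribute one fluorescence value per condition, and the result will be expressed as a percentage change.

Most people would first outline the entire soma, which may blunt the change. Breaking tip links before loading cuts bundle and lower-soma fluorescence by around half. The punctate upper soma seems not to follow, probably because its dye is trapped, but only example images and single-cell profiles show this lack of response.

1. Load 10 µM dye for 15 minutes at room temperature and wash for at least 15. Treat afterwards, so that uptake cannot explain a drop.
2. Use non-saturating gain, because clipping conceals changes.
3. Measure the lower half by default, checking bundle-to-base profiles to ensure that it excludes puncta.
4. Image the same cells before and after 5 minutes of 5 mM EGTA in Ca2+-free solution, restoring Ca2+ before reimaging. Include a sham to reveal drift, and record upper, lower and whole-soma values.

Is the lower half certain to give a better answer? No. It detects transduction loss, but it has not been shown to outperform the whole soma.

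Decide against the sham. With no dimming in either half, check transduction and loading. With equal dimming, use the whole soma. With more dimming below, use the lower half.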